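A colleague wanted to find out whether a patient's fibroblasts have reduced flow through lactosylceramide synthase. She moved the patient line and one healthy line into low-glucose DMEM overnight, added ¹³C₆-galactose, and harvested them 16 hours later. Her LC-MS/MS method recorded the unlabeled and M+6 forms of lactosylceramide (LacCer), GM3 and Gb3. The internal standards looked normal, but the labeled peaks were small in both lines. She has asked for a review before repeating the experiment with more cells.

Change the medium before scaling up. Lowering glucose seems to protect the tracer from dilution, but low-glucose and glucose-free DMEM are both reported to yield far less labeling than regular high-glucose medium. Galactose has its own route to UDP-galactose, while fibroblasts rely on glucose for energy, ceramide and sialic acid. Restriction may thus sacrifice more synthesis than the extra enrichment is worth.

The acquisition method also misses the main product. Labeled UDP-galactose epimerizes to UDP-glucose, so both hexoses become heavy. Even in high glucose, expect M+6 alone to understate labeled LacCer and GM3 by a factor of three or more.

The repeat should run as follows.

1. Seed 12-well plates at about 100,000 cells per well. Include several healthy lines, because normal synthesis rates vary.
2. On the following day, supply fresh growth medium with 25 mM glucose and 2.5 mM ¹³C₆-galactose. Omit the overnight restriction.
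3. Collect all lines at 7, 16, 26 and 38 hours. Extract about 30–50 µg of protein per sample with internal standards.
4. Set singly charged precursors to unlabeled m/z + 6.02 × n, where n is the number of labeled hexoses. Use n = 1 for hexosylceramide, 1 and 2 for LacCer and GM3, and 1 through 3 for Gb3. Amino sugars take up little label and can wait.
5. Add together labeled LacCer, GM3 and Gb3, since the latter two are made from LacCer.
6. Verify that labeled product accumulates and that M+12 dominates labeled LacCer and GM3, then compare lines at equal times.

The medium advice has thin support, and its explanation is untested. If she still wants less glucose, she should first try 0, 5 and 25 mM for 24 hours at fixed tracer, examining both labeled fraction and amount per milligram of protein.

Her result will describe relative incorporation. A one- to two-hour ³H-sphingosine pulse could independently confirm a defect.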